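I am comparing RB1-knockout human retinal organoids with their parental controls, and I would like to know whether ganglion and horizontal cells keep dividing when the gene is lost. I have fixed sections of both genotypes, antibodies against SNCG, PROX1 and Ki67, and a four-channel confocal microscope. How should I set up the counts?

Dividing cone precursors in RB1-deficient human organoids can express SNCG and PROX1, so pairing either with Ki67 can suggest that neurons are multiplying even while their share falls. Stain every counting section for nuclei, Ki67, one neuronal marker and a cone marker such as RXRγ. If RXRγ labels your control ganglion cells, try CRX, confirming that it labels the tumor-like cells. Read all channels in each cell through a z-stack. Count only neuronal-marker-positive, cone-negative cells as candidate neurons, and score Ki67 among them. This scheme has not been benchmarked, so tally double-positive cells separately to see how much they matter.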